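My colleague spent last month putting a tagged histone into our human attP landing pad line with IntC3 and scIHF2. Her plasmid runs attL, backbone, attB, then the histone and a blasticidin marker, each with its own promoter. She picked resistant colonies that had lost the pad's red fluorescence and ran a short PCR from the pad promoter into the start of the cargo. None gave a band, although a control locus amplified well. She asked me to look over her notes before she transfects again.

Most people would adjust the annealing temperature and then pick more colonies. Neither is likely to help, because her primers assume entry through attB. Given both sites, IntC3 favors joining attP to attL and brings the backbone along. Her primers are probably separated by the whole backbone.

She should keep the colonies and redraw the plasmid opened at attL. The locus then reads pad promoter, attP, backbone, unused attB, cargo, attL, red reporter. She can test this on her existing DNA with one PCR from promoter to backbone and another from the cargo's far end to the reporter.

Alongside these, she should repeat her original reaction and add a backbone-to-reporter pair, covering attB entry and insertion of a backbone-free circle. The preference rests on limited evidence, and resistance and color cannot distinguish the routes.

Any positives need subcloning, sequencing of both junctions, internal PCR, and a Southern blot reaching into flanking DNA to count copies. If she specifically needs the attB product, she should delete attL before transfecting again.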